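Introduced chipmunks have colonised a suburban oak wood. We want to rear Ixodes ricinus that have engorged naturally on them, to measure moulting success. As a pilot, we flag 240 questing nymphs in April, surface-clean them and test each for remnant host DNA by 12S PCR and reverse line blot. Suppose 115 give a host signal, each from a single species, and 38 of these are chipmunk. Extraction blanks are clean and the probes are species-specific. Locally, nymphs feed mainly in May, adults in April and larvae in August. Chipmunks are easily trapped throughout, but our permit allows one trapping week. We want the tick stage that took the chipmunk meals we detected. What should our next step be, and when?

Of 240 questing nymphs, 115 gave a host signal and 38 of those were chipmunk, about a third of the identified meals. What I need to establish is when that blood entered the ticks.

Ixodes ricinus feeds once at each stage. A larva hatches unfed, takes a meal, drops into the litter and moults, carrying traces of host DNA into the nymph. A nymph collected on a flag is still looking for its own meal. The blood we detected was therefore taken by larvae, most probably last August. Trapping in May would give us engorged nymphs, which belong to the next meal in the cycle.

Could the DNA have arrived another way? A nymph might attach briefly, be groomed off and quest again, but that should be uncommon, especially before the May peak, and is a poor explanation for 38 positives. Having only one species in each tick also fits a single meal. Surface cleaning makes external contamination unlikely, clean blanks argue against contamination during extraction, and specific probes make confusion with another rodent improbable. DNA from the mother's meal is very unlikely to survive through egg, larva and moult.

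The 125 ticks without a signal have probably digested their remnants beyond detection. If that loss differs among hosts, the chipmunk share could be biased, but the stage that fed would be unchanged. Our sample also contains only ticks that survived the moult, so it cannot itself tell us moulting success.

For that, we need ticks that finish feeding naturally. Pulling them off at capture would yield partly fed larvae whose failure to moult could be wrongly blamed on the host. Larvae feed for roughly three to five days, so a week can accommodate their detachment if we catch animals early.

Our next step should be to trap chipmunks in August, hold them individually over water trays, and rear the engorged larvae that drop off through to nymphs at high humidity. I would confirm that the permit covers several days of holding, and keep the ticks long enough that delayed moulting isn't scored as failure. I am very confident that larvae are the right stage.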